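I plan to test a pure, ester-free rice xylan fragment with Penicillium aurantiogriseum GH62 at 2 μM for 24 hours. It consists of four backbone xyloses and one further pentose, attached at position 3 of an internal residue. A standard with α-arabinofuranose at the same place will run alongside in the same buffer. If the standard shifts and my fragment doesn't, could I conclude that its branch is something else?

You would be inferring absence from one reagent's silence, which misleads when the target has a form that the reagent misses. Certain actin dyes, for example, hardly stain archaea that do contain actin, probably because theirs is so divergent.

With GH62, the concern is that arabinose or methylglucuronic acid on an adjacent xylose can protect an arabinose that GH51 would remove. Reports are mixed, so that needs checking whenever you work with multiply branched fragments.

Such protection requires a second side chain, though, and your five sugars allow only one. Both neighbours are bare, just as in your standard. Go ahead with GH62, and read that result as good evidence that the branch is not α-arabinofuranose.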